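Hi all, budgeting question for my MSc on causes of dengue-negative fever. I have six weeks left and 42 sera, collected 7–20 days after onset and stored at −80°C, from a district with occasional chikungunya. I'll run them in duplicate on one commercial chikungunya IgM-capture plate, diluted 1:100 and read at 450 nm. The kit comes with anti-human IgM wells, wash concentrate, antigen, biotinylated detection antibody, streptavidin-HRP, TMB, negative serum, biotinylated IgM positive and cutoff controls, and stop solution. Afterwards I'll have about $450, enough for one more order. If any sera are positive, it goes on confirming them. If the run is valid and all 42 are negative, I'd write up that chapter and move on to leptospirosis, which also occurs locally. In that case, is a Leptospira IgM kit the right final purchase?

The purchase depends on whether 42 negatives would mean that the sera lack chikungunya IgM. Timing is unlikely to mislead, since IgM is usually detectable by day 7 and lasts well beyond day 20. Storage at −80°C preserves it, and 1:100 is a routine dilution for a capture assay.

The meaning of a valid run is less secure. As described, the positive and cutoff controls are biotinylated IgM, which can bind the anti-IgM wells and then streptavidin-HRP directly. Patient IgM gives a signal only through the antigen and detection antibody. If either were inactive or omitted, the controls could pass while every patient read negative.

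That risk competes with a true absence of cases. An illustrative prevalence of 2% gives no positives among 42 about 43% of the time, 5% does so about 12% of the time, and 10% about 1% of the time. Assuming a 3% chance of hidden reagent or handling failure, such failure would explain roughly 7%, 21% or 72% of entirely negative plates, respectively. Occasional chikungunya therefore makes a true zero quite believable, but nothing listed excludes a failed assay, and the last order would be spent with that unresolved.

Closing the gap costs little. The sera occupy 84 wells and duplicate kit controls take six, leaving six on a standard plate. Leptospirosis is a sensible next target, since it occurs locally and these sampling times suit IgM testing.

The Leptospira kit is thus the right purchase only once the antigen and detection steps are shown to work, which the listed controls almost certainly cannot establish. Before running the plate, request a small aliquot of known chikungunya IgM-positive patient serum from a reference or hospital laboratory and include it in two spare wells. If it reacts and all 42 are negative, order the Leptospira kit with confidence. If it fails, keep the money for repeat chikungunya testing.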